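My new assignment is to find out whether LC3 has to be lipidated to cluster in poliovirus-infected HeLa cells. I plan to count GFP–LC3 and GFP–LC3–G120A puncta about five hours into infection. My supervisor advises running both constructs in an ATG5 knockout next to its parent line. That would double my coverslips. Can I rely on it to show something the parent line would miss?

Yes, I can. For poliovirus in HeLa cells, this is known to work. The non-lipidatable G120A construct gives very few puncta in the parent line, whereas both constructs give puncta in infected knockouts. Saving coverslips would leave me believing that clustering is impossible without lipidation. The reason for the difference is unsettled, but I don't need it to use the comparison.

What I gain is a direct view of LC3 in cells that cannot lipidate it. I'll make sure my clone qualifies by looking for absent LC3-II after 50 μM chloroquine. Then I'll match expression and give all four pairings mock treatment, virus or two hours of starvation. Only the parent with normal GFP–LC3 should respond to starvation. Each pairing gets its own mock count subtracted, and staining for p62 and a replication-membrane marker will distinguish clumps from recruitment.

To carry the conclusion over to normal cells, I'll also blot saponin-extracted parental cells, since unlipidated LC3-I stays with their membranes during poliovirus infection. I'm thawing both lines for the first run.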